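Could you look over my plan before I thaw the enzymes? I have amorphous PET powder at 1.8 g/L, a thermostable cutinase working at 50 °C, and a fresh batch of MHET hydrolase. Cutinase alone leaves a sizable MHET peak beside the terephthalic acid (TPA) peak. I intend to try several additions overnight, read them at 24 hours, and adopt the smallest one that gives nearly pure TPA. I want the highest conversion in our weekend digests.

The biggest improvement is to run your screen as long as your weekend digest. Free MHET hydrolase can hold back the cutinase even at your smallest addition, and relief from MHET inhibition takes time to repay that loss. At 24 hours you may see purer TPA but less conversion with each increase. An intermediate dose may pull ahead only around 48 hours.

Keep cutinase constant and use helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Withdraw samples at 12, 24, 36 and 48 hours, plus your actual Monday harvest time.

Quantify the diester BHET too. Your score should be conversion, which is the summed moles of TPA, MHET and BHET times 192.2 g/mol, divided by the PET mass you started with. Plot it relative to cutinase alone, drawing one dose curve per sampling time. Points below one mean the helper is still costing you. Choose from the Monday curve, and record purity separately.

Other groups' results vary, so your pair may behave differently. Rerun the ratios on a second weekend before adopting the winner.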